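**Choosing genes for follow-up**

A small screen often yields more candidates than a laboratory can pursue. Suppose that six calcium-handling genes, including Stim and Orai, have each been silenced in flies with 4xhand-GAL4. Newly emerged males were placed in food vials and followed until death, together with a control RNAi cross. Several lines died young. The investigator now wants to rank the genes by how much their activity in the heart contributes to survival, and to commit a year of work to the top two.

A ranking by raw days lost can reward a gene for its effect on the wings. Unlike tinman, hand is expressed in the wing hearts, the accessory pumps that move hemolymph through the wings. Silencing Stim or Orai with this driver produces blistered or torn wings and exaggerates the lifespan deficit roughly 2.5-fold. The control cross, having normal wings, does nothing to offset this. A gene with a modest cardiac role may therefore outrank a more important one that leaves the wings alone.

The ranking should come from an experiment in which no genotype has wings.

1. Gather flies on the day they eclose, which defines age zero. Sort by sex and tally wing defects. Retain affected animals, since normal-looking ones may have weaker knockdown.
2. On that day, snip off both wings near the hinge in every line, **including the control**. Use fine scissors and the same short CO₂ exposure throughout, avoiding the halteres, legs and thorax.
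3. Allow recovery, then maintain ten or fewer per vial at 25 °C. Renew food and count dead and stuck flies every three days.
4. Use three or more independent cohorts of about 30 per genotype, with parallel winged groups.
5. From each cohort's Kaplan–Meier curves, calculate D = control median − knockdown median. Rank genes by mean wingless D, allowing for variation among cohorts. Winged D minus wingless D estimates each gene's wing contribution.
6. Retest the leaders with tinC-GAL4, which leaves wings undamaged, and measure contractility. If the driver causing the milder heart defect kills sooner, suspect a cause outside the heart.

Rescaling the original results is no substitute. The 2.5-fold figure has limited support, confined to males and one pathway, and each gene may differ. Wing heart failure and trapping in food are likely but unproven explanations, and clipping leaves any effects in other driver-expressing tissues in place.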